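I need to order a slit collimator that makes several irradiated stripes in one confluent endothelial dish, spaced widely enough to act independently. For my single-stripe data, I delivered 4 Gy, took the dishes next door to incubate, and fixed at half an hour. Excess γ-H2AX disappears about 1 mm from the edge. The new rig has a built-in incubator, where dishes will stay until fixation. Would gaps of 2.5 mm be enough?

Hold the order until you have measured the range in undisturbed dishes. Your 1 mm figure comes from carried cultures and is probably too short for the new rig. The signal appears to be regenerated from cell to cell, so simple diffusion does not cap its reach. Carrying likely weakens this chain by diluting its messengers. Left still, your stripes could interact.

Expose single stripes and keep the cultures warm, unmoved and in their original medium until fixation. Locate the edge with film, then calculate the percentage of positive nuclei minus the stationary sham percentage in bins extending well beyond 3 mm. Find the distance R beyond which the excess, allowing for uncertainty, stays below a tolerance you set beforehand. Repeat at every fixation time you intend to use.

Make the edge-to-edge gaps larger than twice the greatest R, with a margin, and check the midpoint using a temporary two-slit mask. The movement effect has little evidence behind it and no standard multiplier. Carried dishes with their own shams will show how much it affected your estimate.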